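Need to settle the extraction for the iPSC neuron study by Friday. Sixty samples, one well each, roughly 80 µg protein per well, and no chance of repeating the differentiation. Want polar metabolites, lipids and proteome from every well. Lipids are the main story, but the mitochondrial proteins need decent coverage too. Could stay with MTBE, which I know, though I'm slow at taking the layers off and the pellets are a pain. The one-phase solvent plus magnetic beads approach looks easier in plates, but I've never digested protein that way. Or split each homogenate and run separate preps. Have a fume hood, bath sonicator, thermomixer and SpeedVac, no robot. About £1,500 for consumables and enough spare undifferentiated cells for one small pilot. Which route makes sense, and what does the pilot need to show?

Stay with MTBE. Lipids are the priority, the samples are irreplaceable, and splitting costs material. Run five randomised batches of twelve, adding internal standards first and taking fixed volumes of each layer for speed.

Dissolve the pellets while damp in 5% SDS with heat and sonication, then reduce, alkylate and digest 20 µg by SP3, freezing the rest. That should fit your budget and recover mitochondrial membrane proteins well.

Pilot four wells each of MTBE and one-phase beads at 80 µg, plus blanks. With butanol/acetonitrile and bare silica, use heat-stable rapid trypsin (1:25, 60 °C, one hour), since standard trypsin overnight at room temperature can identify fewer proteins despite few missed cleavages. Look for median CVs below 20%, good recovery of your key lipid classes (including cardiolipin), and several hundred MitoCarta proteins, including respiratory chain membrane subunits. Switch only if one-phase matches MTBE throughout, or if gangliosides matter and it recovers them better.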